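In protein voltammetry, you might expect a protein that stays folded in acid to give a wave in acid, and any lost signal to return in the starting buffer. Yet an acid step can silence a protein at an electrode even though it tolerates that pH in solution.

The soluble form of AcoP, a copper protein from an acidophile, keeps its secondary structure and copper site in solution down to pH 2.8. Trapped under a dialysis membrane on pyrolytic graphite, it gives a wave at pH 4.8 but largely loses it at pH 3.5 or lower. After exposure to about pH 3.5, returning to pH 4.8 does not restore the wave, although the evidence for this is anecdotal. What disappears is the direct electrode signal, and whether the protein itself is inactive isn't established.

The likely reason is a structural change on the surface. AcoP still adsorbs on carboxyl-terminated gold at pH 2.8, and the dried film's amide I infrared band shifts relative to pH 4.8. An unproductive orientation could also explain the loss, but the advice holds either way.

Establish the usable pH range for each pairing of protein and surface, and collect data there. For AcoP, use pH 4.8 on graphite or carboxyl-terminated gold. Both give a wave, whereas butanethiol-coated gold gives none. The price is working above the physiological pH of 2.5–3.

The usual expectation still holds for AcoP's partner, cytochrome c4, which keeps both heme waves on graphite at pH 3.5. How widely the loss occurs in other proteins isn't established, so do not assume that a new pairing is safe.

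If you need AcoP at its native pH, preincubate it with equimolar cytochrome c4 (100 μM each, 12 hours, pH 4.8), trap both under the membrane on graphite and scan at 2 mV/s. At pH 2.8, this gives a mediated reduction peak that neither protein gives alone, which is not the same as restoring AcoP's reversible wave.

With any new pairing, run the most acidic condition last, but check neutral steps too. At pH 7 on graphite, both proteins' waves are unstable, and 200 mM NaCl stabilizes only AcoP's. Before spending protein on separate films, record a stable wave, expose the electrode to the target pH, then return it to the starting buffer and rescan over time. Compare it with a control given the same transfers at constant pH. If the signal recovers to match the control, keep reusing films. If an extra loss persists, first try a fresh film for each pH, moving down in small steps, and collect your direct measurements where the wave remains stable.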